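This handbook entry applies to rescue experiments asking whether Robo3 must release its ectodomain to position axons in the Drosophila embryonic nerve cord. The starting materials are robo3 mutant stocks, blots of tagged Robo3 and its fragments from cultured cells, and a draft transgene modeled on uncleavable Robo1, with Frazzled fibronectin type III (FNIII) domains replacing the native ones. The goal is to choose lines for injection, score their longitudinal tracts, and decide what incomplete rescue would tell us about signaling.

Failed rescue implicates shedding only if the transgene resists cleavage and keeps its other functions. The draft design meets neither condition in cultured cells: it is cut like wild type and no longer detectably binds RPTP69d, which promotes Robo3 surface presentation and repulsion.

1. **Map the cut in Robo3 itself.** Tag both ends, collect cells and medium, and compare deglycosylated fragments with truncation standards. Test the Robo1 protease with inhibitors and knockdown. Paralogs need not share a site or an enzyme.
2. **Design several small changes at that site.** Try deletions and substitutions of equal length, retaining the native FNIII domains where possible. Even small edits near the membrane need care, since RPTP69d appears to bind through its own transmembrane or juxtamembrane region.
3. **Establish resistance at comparable expression.** The cleaved fraction is the cytoplasmic fragment signal divided by the sum of fragment and intact receptor. Both this fraction and the ectodomain in the medium must fall, because poor expression alone also reduces release.
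4. **Co-immunoprecipitate with RPTP69d and with Slit.** Ligand binding does not guarantee partner binding. The Frazzled chimera makes a useful negative control for RPTP69d.
5. **Test surface regulation.** Divide detergent-free ectodomain staining by cytoplasmic GFP fluorescence, with and without added RPTP69d. Require an increase like that of wild type, since a receptor can reach the surface yet ignore its partner.
6. **Inject only constructs that pass every check.** Confirm resistance in neural tissue, where processing may differ, then score tracts alongside a wild-type rescue. If no construct separates cleavage from binding, report that the phenotype cannot be attributed solely to shedding.

This workflow has not yet supplied a validated mutant. The warning comes from one chimera in culture, whose behavior in flies is unknown. Swaps with other boundaries may work and should face the same checks.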